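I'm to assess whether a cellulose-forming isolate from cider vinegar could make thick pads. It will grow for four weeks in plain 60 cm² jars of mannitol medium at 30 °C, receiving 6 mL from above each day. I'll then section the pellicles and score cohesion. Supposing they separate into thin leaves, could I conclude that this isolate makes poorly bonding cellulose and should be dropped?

To blame bonding, I'd have to know that the layers ever had a chance to bond. This design keeps covering an untethered surface growth with liquid. If it sinks even a little, production can move to the new surface, leaving a gap that says nothing about the material's quality.

My feed works out at 1 mm daily. At that rate, floating Komagataeibacter xylinus produces unbonded sheets, although it can make a cohesive slab when held in place. I don't know that my isolate behaves alike in mannitol, but loose leaves would fit either explanation. I might discard a good producer because of the way I fed it.

So I need anchored jars beside the plain ones. I'll fix woven stainless mesh rigidly and level at the starting meniscus, let the first pellicle grow into it, and then give both sets the same 6 mL feeds. My starting aperture will be 1 mm. With K. xylinus, about 0.2 mm provides no grip and 2 mm costs more cellulose on peeling, but the best size could differ here, so I'll bracket it and record attachment and residue.

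If only the anchored pellicles hold together, the fault lies with free floating. If those separate too, I'll confirm that they really grew into the mesh, and reduce any feed that keeps pooling, before judging the isolate.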